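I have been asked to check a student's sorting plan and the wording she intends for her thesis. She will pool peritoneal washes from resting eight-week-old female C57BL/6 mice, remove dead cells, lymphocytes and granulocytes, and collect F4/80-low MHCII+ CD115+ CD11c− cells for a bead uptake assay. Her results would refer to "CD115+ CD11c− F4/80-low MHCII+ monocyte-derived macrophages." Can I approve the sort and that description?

Her collection gate is CD11c-negative, and that decides it for me. I would worry if she were taking CD115+ CD11c+ cells too, since those combine monocyte-derived macrophages with probable dendritic cells. Counting them would call for intracellular RELMα staining on fixed material.

None of that applies to the cells she wants. Their replenishment requires CCR2, which monocytes use to enter the cavity, and surface markers are enough to identify them. She also names the exact subset, so her claim matches what she collects. I will approve the live sort and leave her description as written.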